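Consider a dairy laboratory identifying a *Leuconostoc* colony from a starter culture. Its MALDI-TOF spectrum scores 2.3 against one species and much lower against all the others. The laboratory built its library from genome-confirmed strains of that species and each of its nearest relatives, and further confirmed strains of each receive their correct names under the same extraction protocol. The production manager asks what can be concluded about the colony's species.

Accepting the best score above 2.0 can fail when the true species has no entry. Peaks come largely from conserved proteins, so closer relatives share more of them. Scores reward shared peaks. Hence an unlisted sister species can pass while distant ones fail, and a match supports a species only if its neighbours could compete and be distinguished. Here they are present and demonstrably separate, so accept the species call without sequencing. How far this risk applies elsewhere is unsettled, so test any other library with confirmed near relatives.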